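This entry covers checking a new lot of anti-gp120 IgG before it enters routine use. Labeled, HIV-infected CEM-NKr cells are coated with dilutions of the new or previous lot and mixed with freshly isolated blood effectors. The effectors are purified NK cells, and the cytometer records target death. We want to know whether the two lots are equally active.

1. Keep CEM-NKr as the target. The line can give false negatives when monocytes must engulf it, probably because it is too large. NK cells kill through contact, so that concern does not apply here.
2. Titrate both lots with the same donor's cells, because donors differ in activity.
3. Subtract death with irrelevant antibody to remove background, then compare the curves as usual.
4. Revisit the target if you later measure whole-cell phagocytosis. Labs report mixed results for that use, so check the line against primary CD4+ T cells at that point.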